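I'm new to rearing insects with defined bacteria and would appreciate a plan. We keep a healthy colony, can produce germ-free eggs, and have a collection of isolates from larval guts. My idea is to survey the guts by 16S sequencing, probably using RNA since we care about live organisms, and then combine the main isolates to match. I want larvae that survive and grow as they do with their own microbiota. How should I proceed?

The most important change is to survey DNA. You will build the inoculum by cell number, while rRNA per cell depends on the organism and its growth state. An RNA profile can exaggerate the dominant taxon, shrink the rest, or put a different taxon on top. Strains that work well in DNA-based proportions can give poorer survival than no bacteria in RNA-based ones.

1. Collect replicate gut pools, extract total DNA with a bead-beating soil kit, and sequence a region such as V3–V4. If funds allow, sequence RNA from those same pools and compare leading and rare taxa at equal depth.
2. Pair the dominant genera with your isolates. Calculate each share as that member's mean relative abundance divided by the sum for all selected members. If the top share lands far above its surveyed range, add members. Do not rely on overlapping functions to make up for wrong ratios.
3. Plate the natural feeding substrate to set the total dose. One millilitre at 10^7 colony-forming units per millilitre for 100 sterilized eggs is a reference dose for onion maggots, but your own counts should decide.
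4. Culture each strain alone, adjust all to equal viable density in nutrient-free buffer, and combine volumes according to the shares.
5. Rear larvae with the mixture, with the natural community, and without bacteria. Compare survival and weight, counting each dish as one replicate. Survival below the germ-free group means the mixture is doing harm. Hatch rate can look normal even then.
6. Culture the guts of survivors to check composition, because the host may retain whatever imbalance you supplied. If results are poor, decrease the dominant member before changing strains.

Treat step 5 as your test of this advice. Direct evidence is sparse, other labs' results are mixed, and it may not hold for your insect. DNA also remains biased by dead cells and gene copy number, and RNA may still be useful for questions about activity.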